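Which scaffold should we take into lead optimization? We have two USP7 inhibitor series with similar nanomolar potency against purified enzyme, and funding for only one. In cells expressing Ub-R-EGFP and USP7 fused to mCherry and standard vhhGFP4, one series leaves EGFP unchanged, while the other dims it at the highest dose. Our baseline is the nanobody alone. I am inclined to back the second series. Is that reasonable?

Don't choose yet. With such a tight nanobody, even fully inhibited USP7 can keep the reporter nearly maximally bright, well above your baseline. Your flat series might work perfectly, and the dimming might be nonspecific.

Introduce the single interface mutation R35Q into vhhGFP4. Looser binding removes most of the noncatalytic protection while still recruiting enough enzyme. Verify that active and catalytically dead fusions separate at comparable mCherry levels and that a validated inhibitor reduces fluorescence. Then repeat both titrations, counterscreen against another tethered deubiquitinase, and choose using those curves.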